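Finding out what a gene does for a B cell often involves putting knockout and normal cells into one mouse and comparing their division. But knockouts that compete well can hold the normal cells back, possibly by monopolising help from T cells. The gap then overstates how much the knockouts changed. Sharing a host makes a control well matched, and also lets the experiment act on it.

Consider this request for our redox assay service.

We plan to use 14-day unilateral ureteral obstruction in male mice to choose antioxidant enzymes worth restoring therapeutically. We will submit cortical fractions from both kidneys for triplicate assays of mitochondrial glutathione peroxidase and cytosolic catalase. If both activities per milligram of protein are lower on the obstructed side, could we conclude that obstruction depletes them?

With both samples drawn from one affected animal, a difference cannot show which of them moved. The unobstructed kidney, like the normal B cells, lives with its partner's influence, here through added filtration and circulating signals. Analogy cannot give the direction, but these two enzymes can rise on the unobstructed side alone. You could therefore set out to restore something that was never lost.

That kidney is not a dependable normal at 14 days. Its mitochondria can also be substantially impaired, so similar respiration on the two sides may mean that both are damaged. To estimate what obstruction does, please include time-matched, sham-operated mice and prepare all three kidney groups together. We will assay them at equal protein concentration and report all three contrasts for each endpoint, with confidence intervals and with kidneys paired within animals. Claim depletion only where the obstructed kidney falls below sham.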